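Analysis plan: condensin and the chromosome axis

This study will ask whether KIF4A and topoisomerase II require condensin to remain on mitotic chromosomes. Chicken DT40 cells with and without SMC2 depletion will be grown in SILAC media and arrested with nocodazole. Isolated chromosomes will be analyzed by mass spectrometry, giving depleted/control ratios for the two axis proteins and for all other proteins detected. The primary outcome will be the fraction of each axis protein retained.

The two conditions will be combined at equal DNA after their chromosomes have been isolated separately. The customary design, in which equal cell numbers are combined first, makes SMC2-depleted chromosomes appear to lack nearly half their core histones even though histone content per DNA is maintained. Against that background, a lower ratio for an axis protein could not be read as dependence on condensin. Normalization to H4 does not resolve this on its own, and the reason is unknown.

Because the supporting evidence is limited, we will also inspect the core histones in one sample mixed as cells, before any normalization. A joint decrease will not be reported as histone loss, and that sample will not be rescaled for use in the primary outcome.

Harvest will be timed to leave at least 80% mitotic cells, limiting contamination by nuclei, and partial depletion will be accepted if this requires it. Isolation conditions will be identical for both labels, with three preparations pooled per condition. DNA will be quantified with PicoGreen, equal amounts will be combined, and all later processing will be shared.

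Analysis will proceed once the unnormalized core histones are shown to be comparable. Should they differ, we will recheck the DNA assay and consider a real change before adopting H4 as the reference. Similar micrococcal nuclease ladders would count against histone loss, while speaking directly only to nucleosome spacing.

The outcome will be calculated as follows:

Fraction retained = (protein depleted/control ratio) ÷ (H4 depleted/control ratio).

We expect most condensin subunits to fall below a quarter of control, KIF4A to decrease, and topoisomerase II to remain unchanged. Handling errors will differ between the separate isolations, so small differences must recur in independent pools. An axis protein will be classed as condensin-dependent when its retained fraction is reproducibly reduced in DNA-matched samples with balanced histones.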